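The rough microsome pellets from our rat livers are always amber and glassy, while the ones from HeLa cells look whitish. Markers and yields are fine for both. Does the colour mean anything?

The colour reflects the starting material, and both pellets sound normal.

- Liver ER is rich in cytochromes P450 and b5, along with flavoproteins, which make it amber to reddish brown. Ferritin and residual haemoglobin can deepen the shade.
- HeLa cells have far less of these pigments, so their microsomes look white or cream.
- The glassiness is typical of tightly packed, ribosome-rich membranes. Liver glycogen can also form a clear, colourless layer underneath.

With good markers and yields, there is nothing to change. If you do see that clear layer, just resuspend the amber membranes gently off the top and leave it behind.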